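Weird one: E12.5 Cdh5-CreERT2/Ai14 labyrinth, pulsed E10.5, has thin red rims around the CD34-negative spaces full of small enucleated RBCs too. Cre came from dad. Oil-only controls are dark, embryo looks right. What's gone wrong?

Probably nothing technical. Those are maternal blood spaces, and the rims are very likely real recombination in the trophoblast lining them, probably because it expresses Cdh5 too. An E10.5 pulse labels sinusoidal giant cells and syncytiotrophoblast layer I, leaving layer II unlabelled between them and the red fetal endothelium. Paternal Cre excludes maternal cells but not trophoblast, which comes from the conceptus, and dark oil controls argue against leak or autofluorescence.

The less likely alternative is signal from neighbouring fetal capillaries, since the barrier is thin and Ai14 is very bright. To distinguish them, take thin confocal slices with the red unsaturated, staining for MCT1 (layer I) and MCT4 (layer II), with CD34 plus keratin 8 on an adjacent section. MCT4 alone would make trophoblast look spared. Red on the maternal side of the MCT4 band, with MCT1 or around large nuclei bulging into the space, means trophoblast. Red that always follows CD34, with unlabelled trophoblast between it and maternal blood, is just endothelium. If it looks smeared across all layers, tdTomato may have diffused, so fix promptly in 4% paraformaldehyde before freezing. The decidua is a handy check, as invasive trophoblast around its vessels should also be red, with no fetal capillaries alongside.

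If it is trophoblast, you can still trace endothelium by counting only red cells positive for CD34 or ERG. It matters more for a knockout, because your gene could be deleted on both sides of the barrier. Check that directly, since a few recombined nuclei can light up a long stretch of syncytium, and confirm any phenotype with another driver, such as Tie2-Cre, after the same reporter check.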